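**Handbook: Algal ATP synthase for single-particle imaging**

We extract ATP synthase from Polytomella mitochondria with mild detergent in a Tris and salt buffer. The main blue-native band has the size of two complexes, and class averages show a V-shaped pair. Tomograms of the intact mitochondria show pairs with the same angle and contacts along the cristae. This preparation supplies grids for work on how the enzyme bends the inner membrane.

Purify the dimer in the ordinary buffer. Some membrane complexes pair artificially after extraction, and 200 mM arginine from solubilization through affinity elution is worth trying for those. Here, the tomograms show the same pair in membranes that have never met detergent. It is the native assembly, so trying to suppress it would defeat the experiment.

1. Solubilize in the cold with the established detergent and protease inhibitors, because gentle handling preserves subunit and lipid contacts.
2. Centrifuge the extract, so that insoluble material does not foul the columns.
3. Purify as usual, finishing with size exclusion. Keep detergent above its critical micelle concentration to maintain solubility.
4. Pool the dimer fractions identified by blue-native PAGE, since single copies probably represent breakage.
5. Check the concentrate on native and SDS gels to confirm that the pair and its subunits have survived.
6. Freeze grids and reconstruct the whole dimer. Fit the map into the tomographic density to confirm that purification preserved the angle.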